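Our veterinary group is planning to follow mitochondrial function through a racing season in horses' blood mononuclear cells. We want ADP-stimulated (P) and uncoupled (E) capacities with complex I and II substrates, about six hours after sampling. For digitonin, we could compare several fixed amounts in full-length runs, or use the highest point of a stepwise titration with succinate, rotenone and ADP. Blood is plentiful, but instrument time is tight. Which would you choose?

Your options differ in whether the calibration sees everything you intend to report. When it sees only part, you can keep adding reagent and watching the signal improve after some other property of the sample has started to suffer.

The stepwise method never looks at E. In human mononuclear cells it gives a two-phase curve, and the highest point marks a dose that suppresses E to less than P in a full-length run. That is an observation without an established mechanism, so I can't promise that horses share it. The cells are similar enough to warrant checking, though, since you could otherwise spend a season recording detergent inhibition as limited respiratory capacity.

I would use the fixed amounts. Take cells from healthy, rested horses at your usual six hours. Start with 2, 3, 4, 5 and 6 µg per million cells in separate chambers, and shift that human range if necessary. Allow about 15 minutes with pyruvate and malate, add ADP, glutamate and succinate, and finish by titrating FCCP.

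In healthy human cells the target is E ≈ P with both high, because underdosing understates P while overdosing takes down E and later both. Look for that pattern, but accept a persistent excess of E if P has stopped rising, as phosphorylation could really be limiting in horses. Choose the dose that gives full P before any loss of E.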